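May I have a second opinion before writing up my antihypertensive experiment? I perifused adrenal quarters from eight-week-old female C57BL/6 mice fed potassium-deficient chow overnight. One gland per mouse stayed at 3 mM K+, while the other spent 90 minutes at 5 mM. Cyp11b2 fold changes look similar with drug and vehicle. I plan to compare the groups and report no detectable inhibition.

A hasty "no inhibition" would misjudge the drug if the tissue had no response to block. That is a risk with male mouse fragments, which appear unresponsive to this potassium step. Your donors were female, so that concern does not apply, and your planned analysis is right. Compute each animal's ΔΔCt as stimulated minus control normalized Ct, make the routine check that vehicle sits near −1, and compare the groups. Report the difference with its confidence interval, so readers can see how much inhibition your data exclude.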